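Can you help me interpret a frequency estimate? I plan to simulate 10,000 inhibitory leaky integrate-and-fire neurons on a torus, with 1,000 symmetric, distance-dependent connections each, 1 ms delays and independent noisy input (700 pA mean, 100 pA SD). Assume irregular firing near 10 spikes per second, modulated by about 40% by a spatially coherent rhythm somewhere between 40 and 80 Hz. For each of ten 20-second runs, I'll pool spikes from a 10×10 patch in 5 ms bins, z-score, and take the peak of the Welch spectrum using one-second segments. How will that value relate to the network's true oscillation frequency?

A single neuron in this network charges towards threshold under its noisy drive, is pushed back by waves of inhibition, and fires about once every 100 ms. It therefore skips most cycles, spiking on roughly one in four to eight. The rhythm appears in when it is most likely to fire, and because that rhythm is spatially coherent, its neighbours share the same preferred phase. Their spikes add constructively when pooled.

The first question is whether 100 neurons are enough. Together they supply about 1,000 spikes per second, or five per bin, with a roughly Poisson variance of five. A 40% modulation has an amplitude of two spikes per bin and a variance of about two. The noise spreads across 100 Hz, whereas the rhythm concentrates in a few frequency bins. Allowing for windowing and binning, a narrow peak should stand roughly 15 to 25 times above the floor. Averaging 20 segments, or 39 with half overlap, leaves floor fluctuations of roughly 20%. Even a peak spread over 10 Hz would be clear, so the modulation would have to be several times weaker to disappear. An unrepresentative patch would require local domains with different rhythms, which the assumed coherence excludes.

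The second question is whether binning misplaces the peak. Sampling at 200 Hz gives a Nyquist limit of 100 Hz, above the whole expected range. Harmonics can fold back, such as 160 Hz appearing at 40 Hz, but at this moderate modulation they should be much weaker than the fundamental, and binning attenuates them further. Z-scoring removes the mean and rescales the power without moving the peak.

The estimate should therefore match the network's true oscillation frequency to about the 1 Hz resolution, or within a few hertz if the rhythm is broad, with close agreement across the ten runs.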